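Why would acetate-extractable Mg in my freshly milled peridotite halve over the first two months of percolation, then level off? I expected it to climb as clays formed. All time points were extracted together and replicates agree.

Most likely your early extractions were measuring Mg dissolved from freshly milled surfaces. Milling leaves ultrafine particles and damaged olivine surfaces that probably release Mg readily, even in ammonium acetate. Percolation strips these away over weeks to months, leaving a lower, steadier yield from the ordinary grain surfaces plus any true exchangeable Mg. Clays form slowly at room temperature, so I would not expect enough within months to offset that loss. Report the curve as a net change in acetate-extractable Mg, since subtracting the starting value can neither measure clay formation nor rule it out.

Two other sources could contribute:

- If the rock is partly serpentinised, it may contain brucite, which dissolves readily in both acetate and percolating water. Look for it by XRD or, for small amounts, by a thermogravimetric loss around 350 to 450 °C.
- Fines may have washed out or moved down the column. Check for cloudy early leachates or sediment at the outlet, and compare material from the top and bottom.

The quickest test is to extract the starting material three or four times in succession, alongside a late sample, keeping the time and solid to liquid ratio fixed. If the fresh rock falls towards the late sample's yield and both keep releasing Mg, you are seeing a small reactive pool on top of continuing dissolution. True exchangeable Mg should mostly come off in the first pass or two. Measure Si as well, since a molar Mg/Si ratio near 1.8 suggests olivine dissolution. Much higher values fit brucite, but also exchange or preferential Mg loss from fresh surfaces.

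Then compare the decline with cumulative Mg in your leachates, per gram of rock. The leachates should account for at least that much if it left in solution, and they are your better measure of weathering anyway. Report their total, less inputs, separately as a minimum for Mg release, because adding the negative change would cancel real dissolution.

For the next run, you can sonicate and rinse off the fines, but washing may not remove the effect, so compare any treatments against controls percolated for the same time. Flushing until effluent Mg steadies may give a better time zero, though this is unproven and would miss early precipitates. To look for clays directly, separate the fraction below 2 µm for oriented XRD, comparing it with the starting rock, which may already contain some.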